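An ingredient present in great excess can alter the process it is meant to support, because small effects accumulate.

Physiologists use sorbitol to set the osmotic strength around isolated lymph vessels. It slows their beating even when that strength is unchanged, perhaps through its metabolism, so the control is already depressed before testing begins.

Fungal geneticists use concentrated sugars to keep wall-less cells intact while introducing DNA. With Ilyonectria, mannitol gives transformants and the customary sorbitol gives almost none, for unexplained reasons. These cases share a pattern, though not necessarily a mechanism.

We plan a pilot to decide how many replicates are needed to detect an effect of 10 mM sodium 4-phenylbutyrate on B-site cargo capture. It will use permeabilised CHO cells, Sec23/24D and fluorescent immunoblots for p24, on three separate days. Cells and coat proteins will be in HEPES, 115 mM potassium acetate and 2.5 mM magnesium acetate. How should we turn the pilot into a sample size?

Every replicate shares one concentrated ingredient. If it takes part in the reaction, repetition will preserve the bias.

| Case | Bulk ingredient | Result at risk |
|---|---|---|
| Vessels | Sorbitol | Control beat rate |
| Fungi | Buffer sugar | Transformant count |
| Budding | Acetate | Baseline capture and drug effect |

Acetate binds the B-site arginines that recognise carboxylates on export signals and 4-phenylbutyrate. It probably narrows the gap between treated and control samples, so the pilot could demand needless replicates or discourage the project.

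Run the pilot in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Use chloride in the final cell wash and protein stocks, and give controls 10 mM NaCl. Expect p24 packaging to be roughly halved, and calculate the sample size from the difference and day-to-day scatter that you obtain in chloride.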